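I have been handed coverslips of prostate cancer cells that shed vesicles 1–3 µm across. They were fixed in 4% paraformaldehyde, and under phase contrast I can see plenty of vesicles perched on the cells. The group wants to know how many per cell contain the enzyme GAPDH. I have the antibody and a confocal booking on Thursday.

The antibody must get inside, but fixed vesicles stay fragile. On macrophages, just 0.01% SDS plus 0.004% Triton X-100 can detach them, so our usual 0.1% Triton is out. I will use 0.0015% SDS plus 0.0006% Triton in PBS for 8 minutes at room temperature, wash once gently, and omit detergent thereafter. I could still lose about half, so my counts will be lower bounds. This recipe rests on one macrophage line, so I will check internal staining and divide transmitted-light counts per cell after staining by those before.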